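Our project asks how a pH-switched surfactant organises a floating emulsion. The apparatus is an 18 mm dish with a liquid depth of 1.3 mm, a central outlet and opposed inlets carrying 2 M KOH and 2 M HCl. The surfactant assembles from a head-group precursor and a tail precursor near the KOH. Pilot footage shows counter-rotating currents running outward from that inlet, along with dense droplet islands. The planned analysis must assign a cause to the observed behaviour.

Treat currents and islands as separate outcomes, and test each against dishes lacking the head precursor and dishes lacking the tail precursor. Retain both feeds at unchanged rate and depth. This is necessary because molar feeds can themselves drive counter-rotating currents, possibly by buoyancy, making outward flow insufficient evidence of Marangoni forcing. Quantify currents by velocimetry averaged over two minutes, and islands by where they form and dissolve. Assign to the surfactant only features lost or changed in both controls, including speed. It may explain the islands while the feeds explain the currents.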